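An electrophysiologist would expect a nitric oxide donor that excites isolated snail neurons to excite them in intact ganglia too. It can do almost nothing, because the tissue makes its own nitric oxide, probably enough to saturate the response.

Similarly, feeding a self protein to dendritic cells may barely increase their stimulation of a T cell receptor that recognises it. The unfed cells probably display fragments of their own copy. In both cases, the control seems already treated.

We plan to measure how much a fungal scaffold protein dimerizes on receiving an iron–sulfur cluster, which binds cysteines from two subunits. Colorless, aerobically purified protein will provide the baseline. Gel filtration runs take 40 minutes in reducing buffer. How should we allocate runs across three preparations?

This baseline also assumes that adding nothing means nothing is present.

| System | Addition | Likely internal supply |
|---|---|---|
| Ganglion | Donor | Tissue's nitric oxide |
| Dendritic cell | Self protein | Cell's own copy |
| Scaffold | Cluster | Colorless bridging metal |

Suspect that stray metal could make the baseline dimeric, hiding cluster-driven assembly in every replicate. As-purified size does not establish the apo state.

Allow six runs per preparation, at matched concentrations. Run wild type and a folded mutant with alanines replacing the bridging cysteines, each untreated, stripped, and reloaded. Strip overnight at room temperature in 100 mM dipicolinic acid, 25 mM MOPS, pH 7.0. Remove chelator before reloading cluster anaerobically. Assign an apo monomer if stripping and mutation each give monomer, and only wild type regains a colored dimer.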